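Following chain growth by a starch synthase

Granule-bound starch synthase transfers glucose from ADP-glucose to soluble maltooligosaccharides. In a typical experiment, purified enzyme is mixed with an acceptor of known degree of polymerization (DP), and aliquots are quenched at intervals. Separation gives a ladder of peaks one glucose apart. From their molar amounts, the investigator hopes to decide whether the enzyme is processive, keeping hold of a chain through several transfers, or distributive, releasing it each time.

Choose the acceptor only after measuring how rate varies with length. Assay every available length at the same subsaturating molarity, then follow one at or above any jump, with maltotriose in parallel. For the barley enzyme without amylopectin, that means DP8 to DP10. Its shorter chains appear to grow distributively and collect at DP7, whereas longer ones react about threefold faster and seem modestly processive.

A single acceptor can therefore mislead in either direction. Maltotriose stopped early never reaches the threshold. DP7 yields products that outpace it, and if they react r times faster, about rx/2 are extended again at low conversion x without any processivity.

Build the proper baseline from the relative rates k and molar concentrations c:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Try several values of k for unmeasured lengths. Compare both time courses with this model at matching glucose incorporation, before donor depletion. Processivity is supported if the long acceptor gives an unexplained early tail and its share of multiply extended products extrapolates above zero at zero conversion. The DP8 threshold rests on one enzyme's product profiles, so locate it afresh for others.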